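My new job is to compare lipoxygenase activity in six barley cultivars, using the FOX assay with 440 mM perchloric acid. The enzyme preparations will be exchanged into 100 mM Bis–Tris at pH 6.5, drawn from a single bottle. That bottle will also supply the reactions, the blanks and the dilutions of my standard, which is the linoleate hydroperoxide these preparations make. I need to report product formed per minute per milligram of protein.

Do I need more than one standard curve? FOX calibration goes wrong when samples in different buffers, or at different pH values, are read against the same standards. Cumene hydroperoxide in Tris–HCl, for instance, gives about twice as much signal at pH 10 as at pH 8 with this reagent, for all its acid.

Here, though, everything comes from one bottle at pH 6.5, and the standard is the product itself. Whatever that buffer does to the color, it does equally to standards and samples, so the slope already includes it. Changing cultivar doesn't change the buffer. One curve is right, and a survey of other buffers would tell me nothing about this comparison.

I'll dilute the standards fresh, assay them alongside the samples with one reagent batch, subtract the blank and fit the linear region. Any sample above that range gets diluted from the same bottle and assayed again. Then I'll convert to amount of product, allow for dilution, divide by time and protein, and compare the six cultivars directly.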